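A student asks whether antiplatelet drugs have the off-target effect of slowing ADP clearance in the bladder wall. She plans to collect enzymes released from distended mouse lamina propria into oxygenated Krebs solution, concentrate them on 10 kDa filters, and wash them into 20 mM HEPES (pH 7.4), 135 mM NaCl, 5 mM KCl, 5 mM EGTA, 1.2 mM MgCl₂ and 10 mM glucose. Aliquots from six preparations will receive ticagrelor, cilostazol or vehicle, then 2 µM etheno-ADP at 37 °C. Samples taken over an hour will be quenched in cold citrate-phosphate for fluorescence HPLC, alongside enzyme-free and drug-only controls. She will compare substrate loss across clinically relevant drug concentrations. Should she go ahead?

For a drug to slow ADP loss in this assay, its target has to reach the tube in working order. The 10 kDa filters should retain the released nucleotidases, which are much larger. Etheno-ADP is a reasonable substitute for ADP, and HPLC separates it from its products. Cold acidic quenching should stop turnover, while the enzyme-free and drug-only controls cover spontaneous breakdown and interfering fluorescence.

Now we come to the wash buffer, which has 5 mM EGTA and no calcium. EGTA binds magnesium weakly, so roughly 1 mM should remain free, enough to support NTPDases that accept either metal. Yet do we know that such enzymes carry out the ADP step here? This is a crude mixture, released into calcium-containing Krebs solution, and its ADP-degrading activity may need calcium. If so, EGTA could stop hydrolysis despite the magnesium. Drug and vehicle curves would both be flat, and a real inhibitor would look harmless because there was nothing left to inhibit. Findings on this dependence vary between labs, so it needs checking, but her question gains nothing from removing calcium.

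She should change the buffer first, replacing EGTA with 1.8 mM CaCl₂ in both wash and assay while keeping 1.2 mM MgCl₂. A drug-free pilot on one preparation, with and without calcium, will show whether the dependence holds for her and whether enough etheno-ADP disappears in an hour for slowing to be detected.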